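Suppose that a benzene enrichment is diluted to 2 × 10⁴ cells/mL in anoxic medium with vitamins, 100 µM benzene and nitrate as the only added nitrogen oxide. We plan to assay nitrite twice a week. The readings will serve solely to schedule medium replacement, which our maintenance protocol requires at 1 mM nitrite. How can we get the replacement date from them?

Nitrite accumulates as the difference between its production and its removal. Over a short interval, its net rate is r = (C₂ − C₁)/(t₂ − t₁), so the time remaining is about (1 mM − C₂)/r. Readings of 0.6 and 0.8 mM taken four days apart would leave about four days.

Converting nitrite into benzene consumed would be risky, since a diluted enrichment can make nitrite before touching benzene. But no electron donor appears in this derivation, and the limit concerns nitrite itself. Update the estimate after each assay, and replace the medium at 1 mM.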